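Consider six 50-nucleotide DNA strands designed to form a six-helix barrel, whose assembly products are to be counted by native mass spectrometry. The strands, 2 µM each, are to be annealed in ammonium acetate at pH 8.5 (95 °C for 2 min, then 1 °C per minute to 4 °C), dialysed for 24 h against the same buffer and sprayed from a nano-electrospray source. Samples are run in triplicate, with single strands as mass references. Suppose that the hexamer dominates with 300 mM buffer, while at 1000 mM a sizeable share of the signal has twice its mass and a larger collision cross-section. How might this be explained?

Let's start with sizes. Each strand is roughly 15 kDa, so the hexamer is about 90 kDa and the new species, near 180 kDa, holds twelve strands. Each barrel carries nearly 300 phosphates. Going from 300 to 1000 mM shortens the screening length from roughly 0.55 to 0.3 nm, making close packing easier.

Could ammonium screen too poorly to give proper assemblies? It is weaker than magnesium, but we have only 0.6 mM phosphate against at least a 500-fold excess of cation, and the hexamer already dominates at 300 mM. Poor screening would not explain more association at higher salt.

Could two barrels simply share a droplet? At 2 µM, a 100 nm droplet holds roughly 0.6 barrels, so some chance pairing is possible. However, the DNA concentration is the same in both buffers, so with comparable tips, salt would have to change the droplets substantially to create a sizeable new population.

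Our likeliest explanation is that stronger screening allows a real twelve-strand assembly in solution, either two associated barrels or strands cross-paired into a larger structure during annealing. Mass and a larger cross-section alone cannot distinguish these. Dialysing it into 300 mM would help, since loosely associated barrels should separate while a cross-paired structure should persist.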